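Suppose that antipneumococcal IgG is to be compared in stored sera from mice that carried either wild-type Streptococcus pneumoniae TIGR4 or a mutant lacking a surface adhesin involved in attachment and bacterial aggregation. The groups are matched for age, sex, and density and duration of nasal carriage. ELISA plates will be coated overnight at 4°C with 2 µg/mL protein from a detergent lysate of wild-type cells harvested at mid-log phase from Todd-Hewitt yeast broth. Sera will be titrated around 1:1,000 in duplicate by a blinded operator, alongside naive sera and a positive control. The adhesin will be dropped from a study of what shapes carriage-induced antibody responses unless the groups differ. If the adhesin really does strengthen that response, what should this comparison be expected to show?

A stronger antibody response will register only if its targets are on the plate, so what does this coating contain? Wild-type lysate may include the adhesin itself, which only wild-type carriers could have responded to. That might create a difference without any broader strengthening, but one protein among hundreds should contribute little unless it is unusually dominant.

Could the detergent interfere? It can compete with protein for the plastic, but dilution to 2 µg/mL should reduce that, and the positive control would expose a failed coating. Saturation also seems unlikely to hide a difference, since the sera are titrated, and naive sera establish the background.

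What does the broth do besides supply cells? It determines which proteins they make. Mid-log cells in rich medium are dispersed and dividing quickly, whereas pneumococci in the nose live largely in attached aggregates and biofilms, with different metabolism and surface proteins. The mice were exposed to the nasal form, but the plate displays the broth form.

Would that mismatch affect both groups equally? Not necessarily. Carriage density and duration are matched, so an adhesin that promotes aggregation would plausibly act by changing the bacterial state that the immune system encounters. The extra IgG in wild-type carriers would then target proteins enriched in aggregates, which may be scarce in this lysate. Both groups would still make antibodies to shared antigens, and those would dominate the signal. Mutant carriers, exposed to more dispersed bacteria, might even match the coating better. A general boost across shared antigens would be detected, but a selective one could be missed while every control passed.

My forecast is that the groups could well show similar titers even if the adhesin strengthens the response. I consider that a serious risk, though not a certainty. I would test the same sera in parallel against an equal coating of lysate from biofilm-grown wild-type cells, and keep the adhesin in the study until that comparison is available.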